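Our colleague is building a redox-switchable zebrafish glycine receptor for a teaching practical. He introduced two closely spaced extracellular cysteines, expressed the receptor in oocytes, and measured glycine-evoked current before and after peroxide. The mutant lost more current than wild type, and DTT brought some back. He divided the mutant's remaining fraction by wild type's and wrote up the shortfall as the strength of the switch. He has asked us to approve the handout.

The stated strength may be too high. Peroxide can inhibit through either cysteine without joining them, and DTT may leave that loss untouched. Wild type cannot reveal this, so he needs both single mutants.

With all four constructs, he should first check for preformed bonds using 10 mM DTT for two to five minutes. Separate cells should get 0.045% peroxide for three minutes, a one-minute wash and two minutes of DTT. Taking R as the fraction of glycine-evoked current remaining, his baseline becomes R_single1 × R_single2 / R_wildtype. Whole-cell inhibition from linking is roughly 1 − R_double / baseline.

If either single suffers extra, lasting inhibition, copper may provide a cleaner switch. He should perfuse fresh cells with 1 µM copper sulfate for about 40 seconds, rinse, and apply 10 mM DTT for one minute. Only the double should change, recovering with DTT but not rinsing, whether the link is a disulfide or bound copper. That recipe comes from one ENaC pair, so he must check his wild type first. The handout should use whichever reagent best spares the controls.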